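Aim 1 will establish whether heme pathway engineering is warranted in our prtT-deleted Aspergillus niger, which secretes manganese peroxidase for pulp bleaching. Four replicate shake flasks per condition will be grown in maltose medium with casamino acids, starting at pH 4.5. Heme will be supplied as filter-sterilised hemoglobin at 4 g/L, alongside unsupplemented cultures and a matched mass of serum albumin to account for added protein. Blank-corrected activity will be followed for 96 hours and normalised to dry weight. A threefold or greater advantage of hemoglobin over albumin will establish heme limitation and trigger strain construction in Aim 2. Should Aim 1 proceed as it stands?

The decision rests on attributing the difference between hemoglobin and albumin to heme, so I need to consider what happens to each in the flask.

Hemoglobin at 4 g/L carries about a quarter of a millimole of heme per litre. Could deleting prtT leave it locked away? Proteolysis will be reduced, but pH 4.5 and further acidification destabilise hemoglobin and favour heme release, so I doubt that access is the main problem. Hemoglobin has some peroxidase activity, but matched blanks should largely handle that. Casamino acids reduce any nutritional advantage, and dry weight accounts for growth, although precipitated protein could inflate it somewhat.

That leaves the globin and the iron. Once stripped of heme, globin unfolds and aggregates readily, whereas albumin is a disulfide-stabilised protein with different surface and binding properties. Equal masses need not be equivalent as substrates for residual proteases, as protectors of secreted enzyme, or in their effects on pellet formation. The deletion makes protease protection less important, but doesn't eliminate every protease or those other effects. Degraded heme also supplies iron that the albumin flasks never receive.

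Albumin itself binds heme, so it could even depress activity and enlarge the ratio. The unsupplemented flasks would reveal that, but they cannot reveal a benefit specific to globin or iron. A threefold advantage could therefore be real and reproducible without showing that greater heme synthesis would help. Heme limitation remains quite plausible, but I think the ambiguity is too large for a result that triggers strain construction.

I would proceed only after adding two arms: heme-free globin with matched iron, and the same globin with equimolar hemin. Aim 2 should depend on hemoglobin clearly outperforming the heme-free arm and hemin restoring the advantage. If globin with iron does about as well as hemoglobin, heme pathway engineering would not be justified by this experiment.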